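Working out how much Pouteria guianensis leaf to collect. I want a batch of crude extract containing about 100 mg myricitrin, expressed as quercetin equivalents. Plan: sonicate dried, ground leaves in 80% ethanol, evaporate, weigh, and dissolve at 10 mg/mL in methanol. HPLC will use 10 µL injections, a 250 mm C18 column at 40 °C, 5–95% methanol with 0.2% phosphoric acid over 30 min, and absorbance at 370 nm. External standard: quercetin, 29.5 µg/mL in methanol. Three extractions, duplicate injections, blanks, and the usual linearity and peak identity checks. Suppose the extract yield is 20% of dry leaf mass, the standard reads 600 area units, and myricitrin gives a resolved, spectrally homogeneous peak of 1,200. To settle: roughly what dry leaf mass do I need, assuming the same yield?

Your myricitrin peak is twice the standard's area, so it corresponds to 59 µg/mL as quercetin. With the extract at 10 mg/mL, that is 5.9 mg per gram of extract, or 1.18 mg per gram of dry leaf at a 20% yield.

Could other leaf components bias the comparison with a standard in clean solvent? Suppression and enhancement are mainly problems of ionisation in mass spectrometry. With absorbance detection, an interferent would generally need to co-elute and absorb at 370 nm. Your peak is resolved and spectrally homogeneous, and both solutions are injected in the same volume of methanol, so a bias large enough to change your collection is unlikely.

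Myricitrin also gives a different response per milligram from quercetin, partly because of its sugar. That would matter if you wanted 100 mg of the actual compound, but your target is in quercetin equivalents, so no correction is needed.

You need 100 ÷ 5.9, or about 17 g of crude extract, which means roughly 85 g of dry leaf. Collecting enough for about 100 g after drying would give you a sensible margin for handling losses.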